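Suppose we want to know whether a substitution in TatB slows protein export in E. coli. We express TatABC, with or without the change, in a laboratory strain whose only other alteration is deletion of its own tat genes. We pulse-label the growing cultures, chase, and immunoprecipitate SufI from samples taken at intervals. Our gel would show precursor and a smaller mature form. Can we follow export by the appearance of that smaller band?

Yes, we can. Recall where that reading goes wrong. Tat proteoliposomes rebuilt from octyl glucoside need added MPIase, a glycolipid, to transport at any useful level, and their transported substrate can remain uncleaved. There you supplement and count everything protected from protease.

But we are labeling growing cultures. These cells make their own MPIase, and their signal peptidase processes SufI after export. So measure the mature band as a fraction of total labeled SufI at each chase time, and compare how quickly it rises in mutant and wild type.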